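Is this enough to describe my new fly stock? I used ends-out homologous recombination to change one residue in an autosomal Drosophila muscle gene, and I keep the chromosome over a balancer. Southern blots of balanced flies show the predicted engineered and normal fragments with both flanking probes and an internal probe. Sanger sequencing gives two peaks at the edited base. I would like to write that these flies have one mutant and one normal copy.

Best answer: Those bands and peaks arise from two chromosomes pooled in one tube, and the balancer always contributes normal sequence. If targeting created a tandem duplication reaching beyond your restriction sites, the engineered chromosome could retain a normal copy while giving exactly the same fragment sizes. Here is how to find out.

1. Remove the balancer's contribution. Collect homozygotes, or cross to a deficiency that deletes the whole assayed region. Repeat the blot and sequencing. If normal sequence disappears, a retained normal copy is excluded.

2. Measure dosage by quantitative or digital PCR, using a target shared by both versions and a reference on another autosome. Copy number is 2 × (target/reference in carriers) ÷ (target/reference in wild type). A clean heterozygote has two copies, with normal and mutant at 1:1. A retained copy makes three, at 2:1. Sanger peak heights are too rough for this.

Continue only if either result is abnormal.

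3. Sequence the genome, ideally from homozygotes. A duplication predicts doubled depth and about half mutant reads. Depth boundaries and junction reads give its extent and orientation.

4. Find which copy is mutant. Choose a rare restriction site unique to the engineered copy, predict the fragments for each arrangement, and run a pulsed-field Southern.

5. Establish what the allele makes in homozygotes or over the deficiency, since total output can look normal. Sequence cDNA, and measure the protein forms with a mutation-specific antibody or targeted mass spectrometry using labelled normal and mutant peptides. Check for other duplicated genes, including those within introns.

The evidence for this problem is thin and comes from mice, so I cannot give you a frequency in flies. Until step 1 or 2 supports replacement, write only that the mutation is present and the fragments are consistent with correct targeting.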